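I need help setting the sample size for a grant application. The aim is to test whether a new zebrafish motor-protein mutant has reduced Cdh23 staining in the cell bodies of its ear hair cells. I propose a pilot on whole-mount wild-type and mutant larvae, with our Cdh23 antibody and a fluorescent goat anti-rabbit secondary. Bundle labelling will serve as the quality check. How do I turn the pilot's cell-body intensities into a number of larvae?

Most people would put the pilot's means and standard deviations straight into a power calculator. Here those numbers would describe background. A fluorophore-conjugated secondary misses cell-body Cdh23 even in wild type, although the bundles label and pass your quality check. Adding larvae won't rescue a comparison with no starting signal. This stain hides the drastic reduction in myo7aa mutants, and would hide a reduction in yours if there is one.

Run the pilot with amplified detection instead.

Start with a 48-hour fixation in PBS plus 4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2. Wash, permeabilize for 9 hours in PBS plus 5% Tween-20, and refix for 20 minutes. Block for a minimum of 2 hours in 10% goat serum and 10% BSA in PBST, which is PBS with 0.01% Tween-20.

Next, incubate overnight at 4°C with primary diluted 1:500. Follow with five half-hour PBST washes, a 20-minute refix, a rinse and another block. Incubate overnight at 4°C with biotinylated secondary diluted 1:250, and wash as before.

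Prepare avidin-biotin-peroxidase complex from Vectastain Elite A and B, each 1:100 in block, 20 minutes ahead. Apply it for 25 minutes, followed by four or more 5-minute washes. Develop for 20 minutes with fluorescent tyramide diluted 1:50 in prewarmed amplification buffer. Stop with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash.

Keep development identical across genotypes, and make wild-type cell-body labelling your quality check. Measure cell bodies apart from bundles, average within each larva, and estimate the standard deviation between larvae. Express the smallest effect you care about as a difference in staining, since amplified intensity doesn't give fold changes in protein. Base the grant's power calculation on that difference and the amplified pilot's standard deviation.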